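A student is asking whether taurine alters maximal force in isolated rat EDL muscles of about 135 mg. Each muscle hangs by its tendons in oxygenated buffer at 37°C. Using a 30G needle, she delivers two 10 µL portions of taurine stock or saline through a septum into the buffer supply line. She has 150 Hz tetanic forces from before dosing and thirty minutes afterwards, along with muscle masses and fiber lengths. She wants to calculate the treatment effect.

Injection complicates force data when the needle travels through the muscle. Two lengthwise 30G passes can immediately cost an isolated rat EDL roughly 30% of its maximal specific force, with or without saline. Here the needle enters the supply line and touches no fibers. The ordinary before-and-after comparison is right, and it needs neither a needle-only group nor an allowance for puncture.

The calculation follows from what changes between the readings.

1. Let B be a muscle's force before dosing. It reflects that muscle's size and its condition after dissection.

2. Over thirty minutes, time in the bath and the added saline multiply force by a factor d. A control muscle therefore finishes at A = B × d.

3. Taurine contributes a further factor t, so a treated muscle finishes at A = B × d × t.

4. Calculate R = A/B for every muscle. Starting strength cancels, leaving d for controls and d × t for treated muscles.

5. Divide the mean R for taurine by the mean R for saline to estimate t. The percentage effect is 100 × (t − 1). Give a confidence interval, preserving the pairing if each rat supplied one muscle to each group.

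6. Convert the forces to specific force as well. Area in cm² is mass in grams divided by the product of fiber length in centimeters and muscle density, 1.06 g/cm³. Divide force in newtons by this area.

7. Confirm that starting values match the laboratory's usual range for intact EDL and that saline muscles show only the usual drift. If baselines are low, check dissection, oxygenation, muscle length and stimulation.

If those checks pass, she can attribute a value of t clearly different from 1 to the taurine treatment at that bath concentration.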